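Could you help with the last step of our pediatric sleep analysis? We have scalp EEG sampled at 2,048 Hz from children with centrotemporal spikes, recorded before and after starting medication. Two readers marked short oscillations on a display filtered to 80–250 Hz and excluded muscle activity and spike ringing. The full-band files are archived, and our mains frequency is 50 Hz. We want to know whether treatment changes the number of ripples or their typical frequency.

The natural first move is to take a spectrum of each marked, filtered snippet. That makes nearly everything look like a ripple, because a short burst centered below 80 Hz leaves only its upper spectral tail on your display. Careful readers can accept it too.

Keep the marks as timestamps and retrieve the full-band files. Compute a time-frequency spectrum at each mark, seeking a distinct peak between 60 and 500 Hz. Tally events below 80 Hz and above your ripple band separately. Then compare visits, calculating ripple counts and median frequency from the in-band events alone.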